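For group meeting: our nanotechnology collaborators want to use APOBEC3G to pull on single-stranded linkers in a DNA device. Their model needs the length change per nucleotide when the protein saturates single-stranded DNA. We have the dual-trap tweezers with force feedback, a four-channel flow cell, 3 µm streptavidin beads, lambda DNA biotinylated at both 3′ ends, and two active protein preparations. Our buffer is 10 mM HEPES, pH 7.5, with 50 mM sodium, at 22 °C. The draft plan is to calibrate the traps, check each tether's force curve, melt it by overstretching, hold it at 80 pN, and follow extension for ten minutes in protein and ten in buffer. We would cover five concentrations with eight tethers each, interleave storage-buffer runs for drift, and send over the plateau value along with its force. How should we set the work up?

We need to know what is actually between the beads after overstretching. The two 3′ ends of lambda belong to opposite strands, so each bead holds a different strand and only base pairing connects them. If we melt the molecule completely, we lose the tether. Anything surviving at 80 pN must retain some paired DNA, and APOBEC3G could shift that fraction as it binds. Even the peeled regions keep their complement hanging nearby. Could the tether shorten without any strand being compacted? If APOBEC3G linked the slack strand to the taut one, they could share the load, each carrying about 40 pN. Standard single-strand elasticity gives roughly 0.60 nm per nucleotide at 80 pN and 0.55 at 40 pN, so coupling alone could mimic 0.05 nm per nucleotide of compaction. We don't know that the protein does this, but more tethers and drift controls would not distinguish it from the effect our collaborators need.

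We'll therefore put both biotins on one strand and overstretch under gentle flow to release its partner, accepting only tethers whose return curves fit single-stranded DNA. Because tension opposes bending and wrapping, we'll run the concentration series at several forces, including the device's working force. We'll send the saturated change per nucleotide at each force, measured against the same tether's bare length.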